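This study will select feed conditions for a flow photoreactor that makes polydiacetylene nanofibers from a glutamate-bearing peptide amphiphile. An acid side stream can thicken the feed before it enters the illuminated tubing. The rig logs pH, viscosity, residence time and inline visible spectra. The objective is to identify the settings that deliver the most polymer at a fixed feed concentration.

The primary outcome will be outlet absorbance integrated from 400 to 700 nm, minus its lamp-off value, as a relative index of polymer. Viscosity will not determine selection, because suppressing charge can thicken the feed yet impair polymerization, apparently by misaligning the monomers.

The reference feed will be freely flowing 5 mM amphiphile at pH 7 with no salt added. We will compare pH 5 and 9 at matched residence times, then sample more closely around the leader. Because prior evidence is sparse, any change of peptide, salts or lamp will trigger rescreening.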